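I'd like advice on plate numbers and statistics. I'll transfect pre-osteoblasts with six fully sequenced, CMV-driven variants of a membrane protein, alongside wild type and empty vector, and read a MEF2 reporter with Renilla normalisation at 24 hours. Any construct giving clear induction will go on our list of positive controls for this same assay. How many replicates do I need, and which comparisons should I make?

Stray cloning mutations would be many people's first concern, but full sequencing covers those. You are, though, examining variants under heavy expression, which tends to obscure how they naturally differ. In amoebae, overproduction can make a protein that briefly visits the centrosome look like one that lives there. In your cells, variants about threefold apart may give the same signal by 24 hours, probably from saturation, so ranking them would call for a 9-hour harvest or less DNA.

For that to mislead, your decision would have to depend on relative strength. Your list requires only that a construct works under these very conditions, and one that reaches the plateau qualifies however it gets there.

Go ahead at 24 hours. Eight conditions in triplicate fill one 24-well plate, and three plates transfected on separate days are a sensible start. Average the triplicates, then compare each variant's log-transformed normalised signal with empty vector, using day as a block and Dunnett's correction. List those that consistently exceed it as working positive controls.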